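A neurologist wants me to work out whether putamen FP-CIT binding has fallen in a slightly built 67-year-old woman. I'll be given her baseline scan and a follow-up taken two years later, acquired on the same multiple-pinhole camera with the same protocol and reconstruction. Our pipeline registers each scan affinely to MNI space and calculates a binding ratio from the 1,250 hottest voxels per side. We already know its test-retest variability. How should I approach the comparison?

Fixed hottest-voxel counts give smaller heads higher ratios, which matters when I compare different people or apply a population cutoff. That is when I would think of scaling the count by the affine determinant to the power 0.6. Here, though, she is being compared with herself. Her head size, acquisition and processing are the same both times, so any head-size effect is shared and cannot create a decline. I'll run both scans with the usual 1,250 voxels and report whether the ratio has dropped by more than our test-retest variability.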